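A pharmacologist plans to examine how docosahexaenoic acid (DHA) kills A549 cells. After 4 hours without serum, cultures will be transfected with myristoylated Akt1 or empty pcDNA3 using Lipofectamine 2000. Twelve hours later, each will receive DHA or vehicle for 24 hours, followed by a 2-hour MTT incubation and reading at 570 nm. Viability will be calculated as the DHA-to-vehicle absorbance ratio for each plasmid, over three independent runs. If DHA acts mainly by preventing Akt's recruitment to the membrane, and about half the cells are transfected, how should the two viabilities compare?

Normal Akt reaches the membrane when its PH domain binds phosphoinositides. Myristoylation supplies an independent anchor, so the construct should bypass the proposed block. DHA also changes membrane composition, but it would have to disable this anchor or Akt's activating kinases substantially to abolish protection, which goes beyond the stated mechanism.

Active Akt could itself increase cell number or MTT reduction per cell. Dividing by each plasmid's own vehicle reading removes that baseline shift, apart from giving transfected cells somewhat more weight. Even a 30% increase in their signal would raise their contribution only from 50% to about 57%, too little to change the interpretation.

Serum withdrawal and Lipofectamine both stress cells and may increase DHA sensitivity, while residual cationic lipid could alter fatty acid delivery. Both plasmid groups receive these treatments, however, and the solvent is controlled within each. They would obscure rescue only if they caused overwhelming Akt-independent death, which is unlikely in A549 cells at ordinary doses. Twelve hours allows useful expression, which will continue rising during treatment.

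Viability should therefore be higher with myristoylated Akt1 than with empty vector, but rescue should be partial because the untransfected half remains sensitive. If empty-vector viability is V and expressing cells are fully protected, the expected value is roughly 0.5 + 0.5V. For example, 50% viability would rise to about 75%, or somewhat less if protection is incomplete.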